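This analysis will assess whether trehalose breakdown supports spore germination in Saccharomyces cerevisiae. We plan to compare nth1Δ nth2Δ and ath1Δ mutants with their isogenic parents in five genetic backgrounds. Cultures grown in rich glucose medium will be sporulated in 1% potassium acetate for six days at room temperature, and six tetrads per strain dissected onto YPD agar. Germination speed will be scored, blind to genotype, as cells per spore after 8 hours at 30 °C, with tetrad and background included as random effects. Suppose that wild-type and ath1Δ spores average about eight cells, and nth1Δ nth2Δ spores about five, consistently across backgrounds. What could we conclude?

Cell number at 8 hours reflects both the time taken to germinate and the divisions that follow. Eight versus five cells is about 0.7 doublings, or roughly an hour at a 90-minute doubling time. Could slower growth explain this? With only about three divisions available, each mutant cycle would need to be roughly 30% longer. Cells growing on rich glucose contain little trehalose, and neutral trehalase mutants grow about normally there, so this is unlikely.

We would conclude that the neutral trehalases promote timely germination and outgrowth across backgrounds, consistent with spores mobilising stored cytosolic trehalose. Their loss delays germination without preventing it, while Ath1 makes no detectable contribution.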